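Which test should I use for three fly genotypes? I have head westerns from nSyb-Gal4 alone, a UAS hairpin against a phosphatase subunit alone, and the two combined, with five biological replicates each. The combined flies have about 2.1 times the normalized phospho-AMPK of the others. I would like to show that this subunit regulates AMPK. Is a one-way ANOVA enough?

No test on those groups can show that, because only one expresses a hairpin. That alone may double or triple head phospho-AMPK, and a second hairpin against your subunit could do likewise. You need nSyb-Gal4 driving a matched non-targeting hairpin, such as anti-GFP, plus a couple against unrelated genes to gauge scatter. Rear and blot all groups together, then test knockdown versus anti-GFP and report the ratio with its confidence interval. Support for this artifact is still thin, so compare anti-GFP with driver-only to see its size in your hands.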